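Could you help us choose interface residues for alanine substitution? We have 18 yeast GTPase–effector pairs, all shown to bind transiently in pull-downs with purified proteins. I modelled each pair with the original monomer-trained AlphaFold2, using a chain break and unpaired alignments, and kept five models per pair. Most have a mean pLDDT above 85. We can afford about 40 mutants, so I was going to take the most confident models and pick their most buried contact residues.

First decide which poses to believe by scoring their interface energy after constrained relaxation, because mutants designed on a wrong pose test the wrong surface. Your high mean pLDDT mainly says that the chains are folded. Wrong models from this setup often have well-folded chains that barely touch, which is probably why energy exposes them. Even interface pLDDT is little better than pTM, and it rivals energy only in recognising highly accurate models.

1. Relax all 90 models with Rosetta FastRelax so that clashes do not dominate. Constrain backbone and side chains to their starting coordinates, with ramping off. Include input side chains, -ex1 and -ex2, and allow hydrogen optimisation and His/Asn/Gln flips.
2. Run InterfaceAnalyzer with REF15 and sort by cross-interface energy, most negative first. Provisionally accept models at roughly −16 Rosetta units or lower.
3. Average pLDDT over residues within 4 Å of the partner, assigning zero if there are no contacts. A value above about 84, or pTM above 0.8, adds support. Favour models that pass on both energy and confidence, but keep those with good energy and middling confidence.
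4. Before ordering primers, process solved GTPase complexes in the same way. Experience varies between labs, and the cutoffs depend on interface size and relaxation protocol. Check that energy beats confidence, choose thresholds that maximise sensitivity plus specificity, and bootstrap by complex. Also confirm that energy beats interface area once contact-free models are removed.
5. Spend your mutants on pairs with passing models, choosing residues that are buried by the partner but exposed in the free protein.

This procedure is not established for ranking the models of a single pair, so if two different poses pass, pick mutations that distinguish them. If none passes, set that pair aside. A failed model does not overturn your pull-down.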